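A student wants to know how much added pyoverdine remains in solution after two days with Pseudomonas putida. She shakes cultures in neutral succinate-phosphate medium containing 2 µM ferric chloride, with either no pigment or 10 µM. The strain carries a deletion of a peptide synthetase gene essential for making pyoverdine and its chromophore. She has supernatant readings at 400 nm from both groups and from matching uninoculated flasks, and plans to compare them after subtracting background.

The calculation follows from a balance: final pigment equals pigment added, plus pigment synthesized, minus pigment lost from solution.

In a producing strain, the synthesis term depends on iron supply. Ferric chloride can induce heavy production in untreated cells, while added pyoverdine delivers iron and lowers it. Subtracting the control can then give a misleading sign. An induction test in such a strain calls for fresh ferrous sulfate, added after the pigment, to obtain a repressed baseline.

Here the deletion fixes synthesis at zero in every flask. No iron salt can raise that term, so the ferric chloride cultures serve her purpose and ordinary subtraction is right.

With a 1 cm path, each micromolar of pyoverdine contributes about 0.019 absorbance units. Therefore:

Remaining pyoverdine in µM = (dosed A400 − undosed A400)/0.019.

She should calculate this for the cultures and for the uninoculated flasks, then divide the first value by the second. That estimates the fraction left in solution relative to incubation without cells. She can proceed with the readings she has.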